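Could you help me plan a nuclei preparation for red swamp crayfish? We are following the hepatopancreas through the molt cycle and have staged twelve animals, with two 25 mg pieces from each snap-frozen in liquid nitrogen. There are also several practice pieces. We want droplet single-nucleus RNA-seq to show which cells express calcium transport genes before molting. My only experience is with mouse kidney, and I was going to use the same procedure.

The most important change is to try the preparation without detergent. In frozen shrimp hepatopancreas, thawing in buffer is enough to free nuclei. The usual 0.03% Tween-20 and five to ten minutes of chopping then act on exposed nuclei and can make them unusable, even with RNase and protease inhibitors present. Crayfish may behave similarly, but the evidence is qualitative and comes from shrimp, so run practice pieces with and without Tween.

Make a stock containing 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. Your mincing buffer is 2 mL stock, 20 µL of 2% BSA and 1.86 mL nuclease-free water. Your wash is equal parts stock and water, with RNase inhibitor at 40 U/mL.

1. Take a piece directly from dry ice and let it thaw in 1 mL of mincing buffer on ice.
2. Cut it finely with spring scissors for one minute.
3. Pipette with a P1000 for 30 seconds and a P200 for another 30. Do not pause for lysis.
4. Pass it through a 40 µm strainer followed by a 20 µm strainer, so debris cannot clog the chip.
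5. Rinse the well and both strainers with 1 mL of mincing buffer, and add 3 mL of wash.
6. Spin for five minutes at 500 g and 4°C.
7. Resuspend in 20 µL of wash per milligram of tissue, which is 500 µL for your pieces.

Stain both preparations and choose the one with smooth, free nuclei and little debris. If you see blebs or rupture, handle more gently. A poor count may mean you destroyed nuclei, so work the tissue harder only if they are visibly trapped in cells or fragments. These times and salt levels are starting values. If nuclei swell, compare the diluted buffers with full-strength stock salts.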